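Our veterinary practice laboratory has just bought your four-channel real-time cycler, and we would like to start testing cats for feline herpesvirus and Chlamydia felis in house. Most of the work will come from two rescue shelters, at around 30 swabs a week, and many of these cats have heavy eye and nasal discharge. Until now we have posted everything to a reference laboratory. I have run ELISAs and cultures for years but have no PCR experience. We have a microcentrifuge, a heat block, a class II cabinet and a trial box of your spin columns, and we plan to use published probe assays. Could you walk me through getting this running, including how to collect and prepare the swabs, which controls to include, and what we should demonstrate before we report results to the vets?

I'd start with each pathogen in its own well, duplexed with an internal control, and keep using the reference laboratory until your results agree.

1. Separate master mix preparation, extraction in the cabinet, and cycling, with dedicated pipettes and filter tips. Never open finished reactions.
2. Wipe away heavy discharge, which clogs columns and can inhibit PCR even after extraction. Before applying fluorescein, firmly roll dry synthetic swabs over the conjunctiva and oropharynx. Pool per cat and refrigerate for up to three days.
3. Vortex in 500 µL PBS, digest 200 µL with proteinase K and lysis buffer at 56°C, follow the column protocol and elute in 100 µL. Digest viscous samples longer.
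4. Start with 5 µL extract in 25 µL, 400 nM primers and 200 nM probe, using the published cycling.
5. Include an extraction blank, a no-template control and weak positives every run. Spike control DNA into the lysis buffer, and test a feline gene to confirm adequate sampling. If the spike is absent or over three cycles late, retest at 1:10 or re-extract.
6. Demonstrate 90 to 110% efficiency, a detection limit giving 19 of 20 positives, and repeatability across days. Compare about 20 positives per pathogen and 20 negatives with the reference laboratory, including mucky swabs, and investigate disagreements.
7. Inhibition varies with the sample and assay, so run those validation extracts both neat and at 1:10, negatives included. Dilution should delay amplification by about 3.3 cycles. A clearly smaller delay, or a positive only after dilution, indicates inhibition. If that's common, keep running both. Otherwise use neat extract, since dilution loses weak positives.

Start saving duplicate swabs now, as Chlamydia positives accumulate slowly. Tell the vets that carrier shedding or recent live vaccination can give positives, and that negatives don't exclude latent herpesvirus.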